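## Equal cleavage can hide unequal peroxisomal import

When you rank peroxisomal targeting tags by racing import against cytosolic TEV protease, you might expect a faster tag to leave more reporter intact. Yet fast and slow tags can show no visible difference in cleavage on a whole-cell western blot, even when imaging separates them. The evidence for equal cleavage is an unquantified blot of one reporter.

This is seen in glucose-grown *Saccharomyces cerevisiae* with an RFP-(TEV site)-YFP reporter ending in either SKL or the faster LGRGRRSKL. Whether it extends to other reporters, proteases, growth conditions, species or organelles isn't established, so check before assuming that import protects cargo there.

One untested guess is that the protease rides into the peroxisome on its substrate and cuts it inside. Alternatively, a blot judged by eye might miss the difference. Cutting during extraction is unlikely with alkaline treatment and boiling. The following readouts work whichever explanation is right.

## Follow the RFP, then confirm with pigment

Image where RFP ends up, because its location records which event came first. Cleavage before import separates RFP from the tag and strands it in the cytosol, whereas imported RFP stays inside even if it is cut later.

Use confocal microscopy and titrate the protease, covering none, low (pREV1), intermediate (pRPL18B, about 12 times low) and high (pTDH3, about 140 times low). At high protease, the ratio of peroxisomal to cytosolic RFP brightness is roughly ten times greater with LGRGRRSKL than with SKL. Rank tags by this ratio, since converting it to a percentage imported depends on the peroxisomal volume you assume.

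Confirm the ranking with a protease-free VioE assay, which detects residual enzyme activity even when microscopy shows a clear cytosol. Express tagged VioE-YFP with cytosolic VioA and VioB, and measure the green pigment prodeoxyviolacein by HPLC against a matched, import-deficient *pex5Δ* strain. VioE's substrate appears to cross the peroxisomal membrane poorly, so better import gives less pigment.

Drive VioE from the moderate pRPL18B promoter, where SKL cuts pigment by about two-thirds and LGRGRRSKL removes nearly all of it. With the strong pTDH3 promoter, LGRGRRSKL only halves the pigment and SKL has no detectable effect.

## Decide whether your blot can rank tags

A blot still tells you whether the reporter has been cut. Before using it to rank import, grow strains carrying a known fast tag and a known slow tag at zero, intermediate and high protease. Split each culture between imaging and a rapidly quenched, quantitative blot.

If the uncleaved fraction tracks peroxisomal RFP, use the blot. If only imaging separates the tags, rank them by where the RFP ends up.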